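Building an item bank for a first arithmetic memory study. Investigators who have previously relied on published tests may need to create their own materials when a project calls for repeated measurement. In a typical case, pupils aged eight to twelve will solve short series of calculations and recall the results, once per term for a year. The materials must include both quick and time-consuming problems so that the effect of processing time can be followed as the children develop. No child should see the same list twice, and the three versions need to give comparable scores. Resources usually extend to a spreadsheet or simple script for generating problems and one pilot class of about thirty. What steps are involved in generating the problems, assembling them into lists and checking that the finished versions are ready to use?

Build one list blueprint and fill it three times with matched problems.

1. Script about 400 problems, recording operands, operation, answer, steps and carrying. Quick ones might be 23 + 1 and slow ones 16 + 8. Match answer ranges, but expect that answers reached in several steps may still be harder to remember.

2. Group problems into triplets with the same structure and randomly deal one to each version.

3. Assemble about 18 lists per version, six each of two, three and four problems, plus three practice lists. Use half quick and half slow problems overall, but vary the number of slow ones per list, choosing each problem's type independently of those after it. A fixed mix gives easier answers longer waits, which can hide forgetting. Within lists, avoid repeated answers, obvious sequences and answers that reappear as operands. Save the random seed.

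4. Pilot all three versions on every child on separate days, with five children in each of the six orders. Borrow some eight- and twelve-year-olds if possible, since one class will miss floors and ceilings.

5. Aim for about 90% arithmetic accuracy, 50 to 80% recall of children's own answers, and slow problems taking roughly twice as long. Judge problem types, because individual item estimates will be noisy. Estimate the effects of an answer's own problem type and later processing time separately, allowing for position and list length.

6. Compare versions on solution time and recall, swapping lists if recall differs by over five percentage points. Look for correlations between versions of about 0.7 or better.

Thirty children can reveal only large mismatches, so counterbalance version order in the main study too. Leftover differences then cannot pass for development.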